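Calcium imaging is meant to report whether neurons are firing. Yet fly memory neurons expressing the sodium channel NaChBac for several days can show normal axonal signals while barely spiking, probably because slow depolarisations and local compensation keep calcium entering.

Likewise, a drug that destroys a protein by recruiting two enzymes can remain potent when altered to recruit only one. It probably accumulates better and works through the remaining enzyme. Each readout conceals a loss because something else sustains it.

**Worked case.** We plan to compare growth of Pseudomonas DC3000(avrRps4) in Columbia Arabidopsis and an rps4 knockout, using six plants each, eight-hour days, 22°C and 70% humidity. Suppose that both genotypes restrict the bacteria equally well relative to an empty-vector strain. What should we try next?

Bacterial counts also report an outcome that more than one route can maintain. RPS4 stands where spiking or the excluded enzyme stood, and other resistance genes supply the cover. Equal counts could thus make an important receptor look dispensable.

Unlike the parallels, this cover can be weakened with a thermostat. The knockout can resist normally at 22°C but become fully susceptible at 24°C, partly because Columbia's SNC1 compensates in cooler conditions. Not every laboratory finds this, so test it before declaring fixed redundancy. Grow and infect fresh plants at 24°C with both strains, keeping light and humidity unchanged. Confirm that wild type stays resistant, and repeat any difference independently.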